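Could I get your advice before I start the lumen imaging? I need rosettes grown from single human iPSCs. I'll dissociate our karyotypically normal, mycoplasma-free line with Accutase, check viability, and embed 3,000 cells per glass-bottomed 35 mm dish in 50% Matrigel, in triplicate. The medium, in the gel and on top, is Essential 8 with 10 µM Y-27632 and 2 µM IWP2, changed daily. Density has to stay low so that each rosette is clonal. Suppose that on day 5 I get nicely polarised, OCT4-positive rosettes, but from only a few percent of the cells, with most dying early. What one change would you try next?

The rosettes you do get would tell you quite a lot. If they polarise and keep OCT4, the matrix and medium can support the structure you want, so I would leave the Matrigel percentage alone and concentrate on the first day or two, when each cell has to survive by itself.

Dissociation damage would produce early death, and a dye-exclusion count can miss cells already committed to apoptosis. However, Accutase with 10 µM Y-27632 is a sound combination, and you have the inhibitor inside the gel from the start. Unless your initial viability is poor, I see little to gain from a different enzyme or a higher dose.

IWP2 is a tempting suspect because it blocks Wnt secretion. But conventional primed human iPSCs generally self-renew well without their own Wnt, and suppressing it helps limit differentiation. Removing it could cost you uniformity without saving many cells.

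What concerns me more is Essential 8 at this density. It contains no albumin, which in richer media carries lipids, buffers oxidative stress and binds harmful trace substances. Crowded cultures compensate partly by conditioning their medium, but 3,000 cells in a 35 mm dish can barely do so, and daily changes remove what they contribute. Your line could therefore thrive in routine Essential 8 culture and still struggle as isolated cells. Plating more densely would probably help, but would undermine clonality, while conditioned medium would introduce variable signals.

I would add albumin, about 0.5 to 1% cell-culture-grade BSA or recombinant human albumin, to the medium both in the gel and on top, from embedding onwards. I am moderately confident that this will improve survival, though less sure by how much, and results with added albumin are mixed across labs. Run it beside your unchanged recipe from the same cell suspension. Also image marked fields just after embedding and score only rosettes traceable to one cell, because a few percent of surviving doublets could give you the same day 5 picture without any of it being clonal.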